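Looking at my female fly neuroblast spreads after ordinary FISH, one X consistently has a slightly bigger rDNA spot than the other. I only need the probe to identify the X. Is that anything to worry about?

No, that's normal. The rDNA copy number commonly varies between X chromosomes, even within a stock, so one homolog often gives a consistently larger spot. Differences in how condensed the arrays are can add to the effect, and neither matters for identifying the X.

Two things are useful when scoring:

- Set the exposure so that the smaller spot is clearly visible, and count a stretched or split signal on one chromosome as a single locus.
- If you also score males, remember that the melanogaster Y carries rDNA too. DAPI separates them, since the Y is heterochromatic throughout, with bright bands, while the X has a long, paler euchromatic arm.

You can carry on with the same probe and protocol.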